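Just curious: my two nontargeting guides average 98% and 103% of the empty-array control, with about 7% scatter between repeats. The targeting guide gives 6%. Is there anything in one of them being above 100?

No. With 7% scatter between repeats, 98% and 103% are both indistinguishable from the control, and a guide that does nothing will land above 100 about half the time. Report them as measured. Your controls are behaving, and the targeting guide gives a clear knockdown of about 94%.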